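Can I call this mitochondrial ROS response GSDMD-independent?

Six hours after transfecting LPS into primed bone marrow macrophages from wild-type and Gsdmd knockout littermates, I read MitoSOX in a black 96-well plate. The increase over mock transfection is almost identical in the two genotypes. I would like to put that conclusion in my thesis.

Not yet. Wild-type cells lyse and drop out of the reading, which can disguise higher ROS per cell. Repeat with and without 5 mM glycine, present from one hour before transfection through the final read. Glycine prevents rupture while sparing GSDMD pore activity.

Protection needs validating for LPS transfection, so confirm before staining that glycine lowers wild-type LDH release to about the knockout level. If it does not, reduce the dose or time. With lysis matched, a newly higher wild-type signal supports GSDMD involvement, while continued equality argues against a large effect at that endpoint.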